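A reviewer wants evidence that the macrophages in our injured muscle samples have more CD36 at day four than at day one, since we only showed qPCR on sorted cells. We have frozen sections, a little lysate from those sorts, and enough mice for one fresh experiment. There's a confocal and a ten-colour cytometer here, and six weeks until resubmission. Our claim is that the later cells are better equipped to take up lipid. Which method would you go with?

I'd use the fresh experiment for flow cytometry of surface CD36, with a short lipid uptake assay on the same digests. Flow measures the surface protein per macrophage, and uptake tests your claim directly. Sections are harder to quantify because muscle fibres and capillaries also express CD36.

1. Spend the first two weeks piloting on spare tissue or peritoneal cells. Titrate the antibody, and compare cells with and without your digestion enzymes to check that the epitope survives.
2. Stagger the injuries so that day one and day four mice are harvested together. Aim for five or six per group, matched for age and sex, and digest them identically.
3. After Fc block, stain for viability, CD45, CD11b, Ly6G, Siglec-F, CD64, Ly6C and CD36. Put CD36 on a bright red fluorophore such as APC and leave the FITC channel free.
4. Give a separate aliquot about 1 µM BODIPY C16 with 0.1% fatty acid-free BSA for 10 minutes at 37 °C, alongside an ice control. Wash cold, then stain and run promptly. If you mean lipoprotein uptake, use labelled oxidized LDL instead.
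5. Run CD36 FMO and no-probe controls for each time point, because later macrophages tend to be larger and more autofluorescent.
6. Report background-subtracted median fluorescence with each mouse as one replicate. Show the total monocyte and macrophage gate, matched to your original sort, and then the Ly6C-high and Ly6C-low subsets. This reveals whether CD36 rises within subsets or the population mix changes.

Meanwhile, stain the frozen sections for CD36 and CD68 and image them at identical confocal settings. They provide supporting evidence free of digestion artefacts, and become your fallback if the flow experiment fails. I'd save the lysate for a western only if needed, since it is scarce and can't distinguish surface from internal protein.

If both CD36 and uptake rise, your claim is well supported, though calling the uptake CD36-dependent would need a blocking or knockout control. If only uptake rises, trust it for your claim and use the western for total CD36. Cold surface staining misses internal receptor and can misrank peritoneal subsets for uptake. That may not apply in muscle, but you can check by including CD36 in the stain for both the warm and iced aliquots in step 4.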